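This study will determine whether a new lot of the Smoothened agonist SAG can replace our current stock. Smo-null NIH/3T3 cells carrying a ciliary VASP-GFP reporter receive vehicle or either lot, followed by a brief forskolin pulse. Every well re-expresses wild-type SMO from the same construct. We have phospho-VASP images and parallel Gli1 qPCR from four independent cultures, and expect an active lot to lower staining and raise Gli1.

We will compare each lot with vehicle using replicate means of ciliary phospho-VASP divided by GFP, both corrected for local background. Separate predictions become necessary with SMO mutants: W622A/R632A/R633A suppresses the reporter without inducing Gli1, whereas A635S weakens suppression. Our receptor is wild type throughout, so the ordinary expectation stands and mutant controls are unnecessary. We will accept the new lot if it lowers the ratio and induces Gli1 comparably to the old one. Because experience with this reporter is mixed elsewhere, the analyst should verify both responses with the current stock.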